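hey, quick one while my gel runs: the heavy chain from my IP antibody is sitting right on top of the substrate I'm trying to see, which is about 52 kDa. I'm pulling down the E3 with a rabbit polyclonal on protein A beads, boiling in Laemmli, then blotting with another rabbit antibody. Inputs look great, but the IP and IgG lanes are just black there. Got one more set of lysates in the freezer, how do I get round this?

Swap your secondary for one that recognizes only native rabbit IgG, such as TrueBlot or VeriBlot. It sees your blotting antibody but largely ignores the denatured heavy chain. Reduce the samples thoroughly, with fresh 50 to 100 mM DTT and 5 to 10 minutes of boiling. Protein A shed from boiled beads can give background with these reagents, so use protein G for the next IP.

Try it on the current membrane after stripping, or on leftover eluate, before thawing anything. Stripping can leave some old signal, so check with ECL first.

If you have a mouse antibody to the substrate, that with a cross-adsorbed anti-mouse secondary is just as good. A light chain-specific anti-rabbit or a directly HRP-conjugated primary also works, though the former can be weak with rabbit antibodies.

If it's still black, crosslink the IP antibody and control IgG to the beads with 20 mM DMP in 0.2 M borate, pH 9, for 30 minutes, then quench with ethanolamine. Prewash with 0.1 M glycine, pH 2.5, to remove uncoupled antibody, and re-equilibrate. After the IP, elute with the same glycine and neutralize with Tris. Test on spare lysate, since crosslinking can weaken binding.

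Whichever you choose, include an antibody-and-beads lane without lysate, so you can tell residual heavy chain from substrate.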